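Watch a drug draw only a few more neurotensin receptors into the neurons of a brain slice, and you might call it a feeble drug. But many receptors can leave the surface before you start, probably because cutting releases the tissue's own neurotensin. Resting slices in a reversible blocker helps preserve the response.

You could misjudge a kinase too, when it barely activates an enzyme purified from bacteria. That enzyme can arrive with its activating phosphates attached, probably by bacterial kinases. Strip them off, and your kinase has work to do. In both cases, the control got the treatment without our help.

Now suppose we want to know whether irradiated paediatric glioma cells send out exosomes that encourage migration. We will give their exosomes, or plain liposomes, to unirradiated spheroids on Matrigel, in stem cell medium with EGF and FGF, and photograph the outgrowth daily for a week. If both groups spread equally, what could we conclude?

Notice that we are offering living cells something of a kind they make themselves. Wherever that happens, the response may be largely spent before the experiment starts, and even an important signal adds little.

The spheroids' own exosomes correspond to the released neurotensin and the bacterial phosphates, and the growth factors may push migration further towards its limit. Equal spreading would therefore show only that we couldn't speed up these cultures. Calling the exosomes inactive could discard a real signal, although saturation here is plausible and unproven.

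So build suppression and add-back into the first experiment. Phosphate can be stripped once, but secretion continues, so our inhibitor must stay throughout. Try 10–20 µM GW4869, confirming that vesicle release per cell falls and viability lasts the week. Give both inhibited and DMSO-matched spheroids either liposomes or donor exosomes, at 10 µg/mL of protein every 48 hours. Then judge whether the exosomes can support migration by whether they beat liposomes under inhibition.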